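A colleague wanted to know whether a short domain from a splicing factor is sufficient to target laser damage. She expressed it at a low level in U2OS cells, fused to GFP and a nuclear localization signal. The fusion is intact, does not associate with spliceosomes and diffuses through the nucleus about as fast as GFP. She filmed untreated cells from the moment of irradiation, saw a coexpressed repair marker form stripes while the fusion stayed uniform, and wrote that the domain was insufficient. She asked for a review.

Her reading is sound. A flat trace from a weakly expressed splicing factor can mislead when most molecules are engaged in splicing and too few are free to relocate within minutes. In that case, higher expression or brief inhibition of transcription or splicing may uncover recruitment. Her fusion, however, stays out of spliceosomes and already moves about as freely as GFP. There is no occupied pool for a drug to release, so those extra conditions are unnecessary. The routine analysis will finish the job.

1. Outline the track using the repair marker channel, so that the GFP image does not influence its placement. Outline the whole nucleus and a background area outside the cell, and correct for any drift.

2. Subtract background in every frame and compute R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. The nuclear term corrects for overall fading during the movie.

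3. Repeat the calculation for undamaged regions of the same shape to establish the noise around one. A rise beyond that range counts as recruitment. A fall counts as exclusion if local bleaching does not explain it.

4. Inspect the earliest frames of individual cells, since averaging can blur a brief response. Process nuclear GFP alone in the same way, and confirm that it is not recruited.

5. Include only nuclei in which the repair marker confirms damage, and summarize the traces by independent experiment.

If the measured traces stay within the noise, she should report that the domain is insufficient for detectable recruitment in this construct under these irradiation conditions. The statement should remain about the isolated domain. It does not settle whether that domain contributes within the complete protein, or whether the complete protein accumulates. With that wording and the quantified traces attached, the conclusion can go forward.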